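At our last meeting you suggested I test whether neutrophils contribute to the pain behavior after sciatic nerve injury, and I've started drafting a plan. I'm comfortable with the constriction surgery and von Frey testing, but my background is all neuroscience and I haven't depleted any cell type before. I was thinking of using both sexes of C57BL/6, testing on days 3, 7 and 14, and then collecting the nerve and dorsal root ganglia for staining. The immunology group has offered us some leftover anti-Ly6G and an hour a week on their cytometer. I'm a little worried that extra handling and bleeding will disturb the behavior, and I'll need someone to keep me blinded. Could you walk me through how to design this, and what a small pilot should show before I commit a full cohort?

Start with a depletion pilot in separate mice, so your behavioral animals need only a terminal bleed. Check that the leftover antibody is low-endotoxin clone 1A8, since RB6-8C5 also hits monocytes. Give 200 µg intraperitoneally the day before surgery and every other day afterward, with a matched isotype as the control (rat IgG2a for standard 1A8).

Use three or four injured mice per treatment at each of days 3 and 14, adding a day 7 bleed, and schedule surgery around your cytometer slot. The injected antibody masks Ly6G, so count CD11b-positive, Ly6C-intermediate, CD115-negative, Siglec-F-negative cells with beads, and stain nerves for S100A9, checking nuclear shape. I'd want roughly 90% blood depletion early, clearly fewer nerve neutrophils, and little rise or fall in absolute monocyte counts in blood and nerve.

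Depletion is often partial in C57BL/6 and fades within about a week. If so, try a murinized antibody with its own isotype, or restrict your question to the early influx. The murinized version can raise monocytes, which could themselves affect pain, so repeat the pilot if you switch. If they rise, confirm the behavioral result with a regimen that leaves them steady in your mice, such as a short rat 1A8 course.

For the main study, cross sham or constriction with isotype or anti-Ly6G. Budget eight to ten per group per sex, refining that from your own variance, and balance groups across surgery days. Habituate the mice, take two baselines, and inject after testing when the days coincide. Have a colleague randomize within cages and code the syringes. Collect some extra nerves and ganglia on day 3, because the neutrophil peak will be long past by day 14.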